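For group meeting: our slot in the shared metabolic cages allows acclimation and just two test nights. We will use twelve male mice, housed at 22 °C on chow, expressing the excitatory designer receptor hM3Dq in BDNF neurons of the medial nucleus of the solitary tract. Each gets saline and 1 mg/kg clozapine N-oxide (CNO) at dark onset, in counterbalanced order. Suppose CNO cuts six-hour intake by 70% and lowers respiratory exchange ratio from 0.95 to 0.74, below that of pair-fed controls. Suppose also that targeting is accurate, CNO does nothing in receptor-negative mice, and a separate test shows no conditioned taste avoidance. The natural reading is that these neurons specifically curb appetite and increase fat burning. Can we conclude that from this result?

Your controls dispose of several alternatives. CNO can act through conversion to clozapine, but it does nothing in your receptor-negative mice. Counterbalancing handles order, and the absence of taste avoidance argues against malaise. Eating less lowers the respiratory exchange ratio by itself, but your pair-fed comparison suggests that something more is happening.

That extra effect need not be increased fat burning, because the ratio describes the fuel mix and not the rate. At 0.74, fat supplies nearly 90% of energy. If pair-fed mice sat at, say, 0.80, fat would supply about two thirds of theirs, and a fall of roughly a quarter in energy expenditure would leave your stimulated mice burning no more fat than they do.

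Could activation cause such a fall? hM3Dq drives neurons strongly for hours, and this region controls cardiovascular function and thermogenesis as well as feeding. Your housing temperature matters too, since at 22 °C a mouse spends a substantial part of its energy keeping warm. If stimulation suppresses heat production, it could cool into a sluggish, torpor-like state. It would then eat little and run mainly on fat at a low rate, without necessarily learning any taste avoidance. Receptor-negative mice would be unaffected, and pair-fed mice need not enter that state. This is only a possibility, but it fits every result you describe.

Fortunately, testing it needs no extra night. The gas measurements behind the ratio also give energy expenditure and absolute fat oxidation.

So you could conclude that activation reduces intake and shifts fuel use toward fat, but not yet that it specifically curbs appetite or increases fat burning. Keep the crossover, compare those absolute rates with saline and pair-fed values, and record body temperature and movement on both nights. Make the stronger claim only if the mice stay warm and active while oxidizing more fat per hour.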